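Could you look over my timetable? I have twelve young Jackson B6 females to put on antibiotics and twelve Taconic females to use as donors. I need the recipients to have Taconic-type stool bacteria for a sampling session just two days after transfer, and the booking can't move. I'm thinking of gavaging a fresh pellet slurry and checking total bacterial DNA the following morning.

Use those donors as cage mates. Your recipients' stool will look Taconic-like after one day together, whereas slurry needs about a week, despite bacterial DNA bouncing back overnight. Gavage suits only a session at least a week away, with composition checked.

Beforehand, run a small four-week pilot in this direction, as gavage can fail one way and sharing cages won't necessarily fix that. For the session, compare 16S variants with untreated mice of both colonies. Pair by age after a day of plain water, and keep the donors in through sampling.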